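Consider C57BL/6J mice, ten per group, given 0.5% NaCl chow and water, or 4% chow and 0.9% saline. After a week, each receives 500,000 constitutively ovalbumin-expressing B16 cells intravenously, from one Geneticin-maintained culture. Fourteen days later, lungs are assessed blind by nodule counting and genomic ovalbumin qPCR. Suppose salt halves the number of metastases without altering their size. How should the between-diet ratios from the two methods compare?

Nodule counting measures the number of visible colonies, while genomic qPCR measures roughly their number multiplied by cells per colony and transgene copies per cell. With size unchanged, the ratios should agree unless diet changes copies per cell or one readout stops being proportional.

One concern is that salt could shift ovalbumin expression and so alter immune recognition. However, your qPCR detects DNA, so a cell with a quiet transgene counts the same as one expressing it strongly. Any resulting change in killing would remove cells from both readouts. That could affect why salt works, but would not separate the ratios.

Actual loss of the transgene would be different, because ovalbumin-negative nodules would be counted but missed by PCR. Geneticin selection ends at injection, and immunity could favour such cells. Still, both groups start from one selected culture and have only fourteen days to diverge. To move the qPCR ratio from 0.5 to 0.25, average copies per tumour cell would have to halve specifically on salt. That is unlikely here, and loss shared by both groups cancels.

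Finally, 500,000 cells can produce a few hundred nodules. Merging in crowded control lungs could pull the count ratio towards one, and heavy tumour burden could do the same to qPCR normalised to total DNA. For example, if tumour supplied a fifth of control lung DNA, a true halving would read as about 0.56. While nodules remain discrete, these are modest distortions.

Both methods should therefore give a high-salt to control ratio of about 0.5. For qPCR, that is about one cycle later at equal DNA input, probably with more scatter than the counts. Extract from whole homogenised lungs or the same lobes in every mouse, and compare linear quantities rather than raw Ct values.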